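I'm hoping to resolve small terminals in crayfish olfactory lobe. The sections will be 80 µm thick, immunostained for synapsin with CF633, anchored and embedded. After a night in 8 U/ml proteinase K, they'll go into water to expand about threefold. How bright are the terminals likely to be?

Your workflow assumes that a degrading step leaves nothing worth probing, yet assays often need very little to survive. Even alkali, which unzips DNA, can leave bacterial extracts fit for a sequencing method that needs double strands, for unknown reasons.

Here the leftovers would be anchored protein fragments. Without using them, you may see only faint terminals, since processing loses dye and threefold swelling dilutes the remainder 27-fold. You could mistake that for the method's limit.

Digested honeybee tissue can stain substantially brighter with a second antibody round. I suspect crayfish will too, so test it. Before expansion, wash one digested gel in PBS and repeat both antibodies at their original concentrations and durations, washing after each. Compare it with a once-stained neighbour and a no-primary control, correcting for swelling. Adopt the second round if specific signal rises.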